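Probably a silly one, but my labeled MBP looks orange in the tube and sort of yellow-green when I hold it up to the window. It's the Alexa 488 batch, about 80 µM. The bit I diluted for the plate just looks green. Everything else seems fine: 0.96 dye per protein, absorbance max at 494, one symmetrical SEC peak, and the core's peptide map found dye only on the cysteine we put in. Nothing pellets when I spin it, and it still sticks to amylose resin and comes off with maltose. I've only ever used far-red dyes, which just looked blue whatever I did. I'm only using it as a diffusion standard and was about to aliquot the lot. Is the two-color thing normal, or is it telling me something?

It's completely normal, so go ahead and aliquot. Concentrated Alexa 488 looks like that, much as fluorescein does.

You're seeing two kinds of light. The dye absorbs blue and blue-green, and at 80 µM the absorbance at the peak is nearly 6 over a centimeter, so the light that gets through looks yellow to orange. It also emits green fluorescence at around 520 nm, which daylight excites well, so at the window the green mixes in and the color depends on your viewing angle. In the diluted sample, too little light is absorbed to give much of a tint, and the green glow dominates. Your far-red dyes fluoresced too, but at wavelengths your eyes barely register, so you only saw the transmitted blue.

Your checks already cover what matters for a diffusion standard, and I wouldn't add any. Snap-freeze single-use aliquots at the current concentration and keep them dark at −80 °C. When you dilute to nanomolar levels, use low-binding tubes and about 0.01% Tween 20 so the protein stays off the walls.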